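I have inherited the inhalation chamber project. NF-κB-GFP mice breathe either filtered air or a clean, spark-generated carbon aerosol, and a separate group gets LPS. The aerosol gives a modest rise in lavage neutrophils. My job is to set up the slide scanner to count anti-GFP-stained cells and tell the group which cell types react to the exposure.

The scanner can only count what stains. An exposure this mild may leave every cell type blank despite the neutrophils, and bright LPS slides would only prove that I can see strong activation. I therefore need fresh lungs. I will purify type II cells and neutrophil-free macrophages, then run qPCR for targets including Cxcl1, Cxcl5, Tnf and Nfkbia. After normalising to Actb and Hprt, I will calculate 2^(−ΔΔCt) against the same cells from air-exposed mice. Several reproducibly induced genes will make a population a responder, even if its GFP count is zero.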